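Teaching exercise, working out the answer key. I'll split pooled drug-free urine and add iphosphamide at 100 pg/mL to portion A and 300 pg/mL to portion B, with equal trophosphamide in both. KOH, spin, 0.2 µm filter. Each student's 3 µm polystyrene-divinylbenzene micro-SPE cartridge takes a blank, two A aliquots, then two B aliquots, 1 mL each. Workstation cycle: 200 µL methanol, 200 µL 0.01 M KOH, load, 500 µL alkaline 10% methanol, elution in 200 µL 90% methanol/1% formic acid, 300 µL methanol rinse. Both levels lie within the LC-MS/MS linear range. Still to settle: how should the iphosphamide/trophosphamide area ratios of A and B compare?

Each A aliquot contains 100 pg of iphosphamide and each B aliquot 300 pg, giving at most 0.5 and 1.5 ng/mL in the eluates. With equal internal standard, the ratios should follow those amounts unless recovery changes between the earlier and later runs.

Fouling deserves consideration because B always comes last. A bed of a few milligrams has a capacity of very roughly tens to hundreds of micrograms, so the drug itself cannot saturate it. Urine supplies tens of milligrams of solutes per millilitre, but most of this is urea, salts and other polar material that passes through, especially at alkaline pH. Spinning and filtering remove particles, while the acidic eluent and 500 µL of methanol between loads strip most retained material. The polymer tolerates both the base and the acid. To turn a threefold difference into 2.5-fold, iphosphamide recovery would have to fall by about 17% relative to trophosphamide recovery within two runs. That is unlikely on a regenerated bed that sees only 5 mL of sample in total.

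Carryover is similarly small. The bed holds roughly 10 µL of liquid, so elution, rinsing and conditioning provide dozens of bed volumes of strong solvent. The order also runs from low to high, and even 1% carryover from A would add only 1 pg to the 300 pg in B.

Slow degradation in KOH could matter if B waited much longer than A. However, the runs are only minutes apart, and any shared fractional loss cancels in the comparison, as does ion suppression from the same urine pool.

The key should state that the iphosphamide/trophosphamide area ratio of B is about three times that of A. Duplicates should agree closely, and the blank should show no appreciable iphosphamide peak.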